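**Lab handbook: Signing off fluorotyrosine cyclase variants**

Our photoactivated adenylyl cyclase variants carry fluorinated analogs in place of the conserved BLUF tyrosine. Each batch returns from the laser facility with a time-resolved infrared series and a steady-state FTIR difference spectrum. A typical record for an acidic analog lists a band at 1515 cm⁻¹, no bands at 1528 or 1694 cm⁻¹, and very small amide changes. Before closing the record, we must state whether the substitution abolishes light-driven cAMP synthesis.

1. **Measure turnover under continuous blue light for every variant, however stalled it looks.** Couple pyrophosphate release to NADH oxidation, follow 340 nm, and run wild type alongside. Pulsed spectra reflect yield per excitation, whereas steady light accumulates the signaling state. For two states, occupancy is f = ΦσI/(ΦσI + 1/τ), where Φ is quantum yield, σ is absorption cross-section, I is photon flux and τ is lit-state lifetime. A lifetime of seconds can make up for a very poor yield.

2. **Obtain absolute dark rates.** Difference FTIR follows f(light) − f(dark), so it is blind to protein that already has a lit-like conformation. Small amide changes therefore cannot confirm inactivity. A dark rate above wild type suggests such a population, which also lowers fold activation.

3. **Overlay visible spectra taken in darkness and during prolonged illumination.** Record any flavin red shift, even a fraction of the usual 10 to 15 nm. It can flag function that the infrared missed, although it cannot replace step 1.

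4. **Run an ATP series.** Fit v = kcat[E][S]/(KM + [S]) and enter kcat, KM and kcat/KM. A variant can match wild-type efficiency while turning over more slowly if its KM has also fallen.

5. **Verify with quenched reactions.** Add the coupling reagents only after illumination, so that effects of light on the detection system are not mistaken for catalysis.

6. **Leave the record open until rates exist.** Write, "Infrared measurements detected no light state and little backbone change. Low-yield activation or dark pre-activation remains possible." Neither explanation is established, and nobody knows how common active variants with this signature are. Do not substitute a phenol pKa cutoff for the assay, because fluorination also alters reduction potential and a threshold may not carry over between proteins.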